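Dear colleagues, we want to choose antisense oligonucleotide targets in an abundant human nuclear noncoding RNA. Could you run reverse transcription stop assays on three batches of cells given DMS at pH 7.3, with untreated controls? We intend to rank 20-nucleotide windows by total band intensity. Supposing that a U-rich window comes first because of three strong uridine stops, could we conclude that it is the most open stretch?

Your ranking treats signal strength as a measure of exposure alone. That works only when the residues being compared have similar intrinsic reactivity, and molecules made in cells can contain modified residues that break this assumption without changing the recorded sequence.

Ordinary uridine responds poorly to DMS at your pH, even when unpaired. Pseudouridine, which sequencing also calls U, appears to respond better. Your winning window might therefore owe its lead to modification, and you could pass over equally open windows containing plain uridines. Nor would silent uridines elsewhere prove pairing.

Reproducible uridine stops may be pseudouridines, so we would not draw your conclusion yet. Experience varies between laboratories, and the three sites need their own test. We suggest ranking windows by mean A and C reactivity, with U and G stops displayed on a separate track. Please also send RNA from cells given no DMS, about 30 micrograms per reaction. We will treat it with CMCT, remove the adducts from ordinary G and U with four hours in pH 10.4 carbonate, and map it beside a sample without CMCT. Sites positive in both assays are probably accessible pseudouridines, while any with strong natural stops will have to remain unassigned.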